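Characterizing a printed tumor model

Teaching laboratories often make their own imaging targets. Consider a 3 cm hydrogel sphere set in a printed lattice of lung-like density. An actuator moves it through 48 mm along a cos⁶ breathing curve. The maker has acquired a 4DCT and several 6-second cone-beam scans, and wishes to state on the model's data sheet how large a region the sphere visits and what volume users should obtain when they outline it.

These two quantities can differ about threefold. Reconstruction requires an object to be seen from many directions. During a short scan, a target that dwells at exhale leaves only dim, distorted traces elsewhere, so subtracting a small allowance from the full path can badly overestimate the outline.

First, establish the geometry. With diameter d and amplitude A, defined as half the travel, the static volume is V = πd³/6 and the swept volume is V + πd²A/2. Here they are 14 and 48 cc. The maximum intensity projection (MIP) of the 4DCT should lie near the larger figure.

Second, and most importantly, determine the regime. The visible envelope switches abruptly from complete to collapsed. For a 2 cm sphere, it equals the MIP at amplitudes up to 10 mm, but levels off around 1.2V from 15 mm, losing well over half. The switch may depend on travel exceeding diameter, as it does here, which suggests about 17 cc. This estimate is provisional, because support is limited to one diameter and scanner with periodic motion, and excludes patients and soft-tissue surroundings. Locate the switch by scanning closely spaced amplitudes, since interpolation would conceal it.

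Third, consider the motion and processing. Sinusoidal and hysteresis curves can keep roughly four fifths of the envelope where cos⁶ motion has just collapsed. Altering the period or reconstruction algorithm offers no cure, and metal artifact reduction can lower the transition.

Fourth, standardize the outline with a −600 HU threshold and manual artifact removal under an unchanging lung window. Acquire replicates whenever a breath lasts longer than the scan.

Finally, register the images on the motionless phantom body and compare them. Dice overlap with the MIP is roughly 0.8 for intact envelopes and one half or less for collapsed ones, even though the latter look dense and plausible. Verify the full extent with a 60-second acquisition, and list only that extent as the region visited.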